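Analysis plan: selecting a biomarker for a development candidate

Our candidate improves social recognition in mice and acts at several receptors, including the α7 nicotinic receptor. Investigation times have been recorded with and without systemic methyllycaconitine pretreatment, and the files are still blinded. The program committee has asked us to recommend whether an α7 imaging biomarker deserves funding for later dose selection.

No recommendation against funding will rest on methyllycaconitine (MLA) alone. Reversal by MLA would be informative, but its absence would not exclude α7, because 10 mg/kg may engage only about a sixth of the brain's receptors. Support for that value is limited and outcomes differ across groups, so we will establish blockade in-house.

About four satellite mice per dose will receive vehicle, MLA or NS-6740, with route and interval matched to testing. Forebrain α7 radioligand binding will give percent occupancy as 100 × (1 − treated specific binding/vehicle specific binding). We expect almost complete occupancy from 10 mg/kg subcutaneous NS-6740.

If MLA fails to reverse the effect, a low effective candidate dose will be retested under verified blockade. The blocker must inhibit the candidate's α7 currents, spare its other targets, block a standard α7 agonist, and leave memory and exploration intact.

Loss of the benefit will favor funding. Persistence will weigh against it, pending a knockout check, since NS-6740 may spare signaling that needs no channel opening. Unverified blockade will defer the decision.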